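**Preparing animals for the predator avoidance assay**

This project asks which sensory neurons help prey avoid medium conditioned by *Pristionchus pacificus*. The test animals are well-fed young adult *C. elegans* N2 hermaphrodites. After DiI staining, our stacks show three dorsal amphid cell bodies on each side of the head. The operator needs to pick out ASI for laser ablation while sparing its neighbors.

Naming this row from the standard map goes wrong when the map is carried into a species where different neurons take up dye. In *P. pacificus*, the similar row is most likely ADF, ASK, ADL. Here that species only supplies the medium. The stained animals are adult *C. elegans*, for which the map was made, so use it as usual.

1. Establish the anterior and dorsal directions, because a rolled animal can make the row hard to read.
2. Focus through the side nearest the objective, so that left and right cells are not mixed into one row.
3. Name the three cells ASK, ADL and ASI from front to back. Position and filling are sufficient in these animals.
4. Save an image to document the target, then ablate the posterior cell. Repeat on the other side, since a surviving partner could mask an effect.
5. After recovery, confirm that ASI was destroyed and its neighbors are intact. Assay alongside stained, mock-operated animals to account for dye exposure and handling.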